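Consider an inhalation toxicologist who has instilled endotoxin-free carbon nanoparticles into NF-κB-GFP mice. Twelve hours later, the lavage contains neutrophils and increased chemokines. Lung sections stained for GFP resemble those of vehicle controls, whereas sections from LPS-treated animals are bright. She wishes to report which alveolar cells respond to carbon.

Identify the responders by qPCR of purified populations, and exclude none on the basis of these slides. A gentle stimulus can induce inflammatory genes without detectable reporter staining, and LPS validates the stain only for intense activation. Isolate type II cells and neutrophil-free macrophages from at least four independent preparations per group, including earlier macrophage samples. Assay targets such as Cxcl1, Cxcl5, Tnf and Nfkbia against Actb and Hprt, and express induction as 2^(−ΔΔCt) relative to the same cells from vehicle mice. Several reproducibly induced genes establish a response, although proving NF-κB involvement takes direct evidence.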